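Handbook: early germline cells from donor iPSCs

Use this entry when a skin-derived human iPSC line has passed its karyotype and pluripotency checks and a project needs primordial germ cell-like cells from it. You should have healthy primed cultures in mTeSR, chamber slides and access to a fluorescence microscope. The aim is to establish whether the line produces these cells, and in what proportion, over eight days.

Reserve time for a medium change 2 hours after seeding, because this step decides the outcome. Leaving the cells for 24 hours before covering them with matrix produces epiblast-like or amniotic cysts that lack germ cell-like cells.

1. Coat slides with 1% Geltrex at 37°C for at least one hour. This supports attachment, and a gel bed is unnecessary.
2. Seed single cells at 30,000 cells/cm² in mTeSR with 10 µM Y-27632, and incubate at 37°C. Write the time on the slide, since all later steps count from it.
3. **At 2 hours, gently replace the medium with mTeSR containing 4% (v/v) Geltrex and 10 µM Y-27632.** Mix it cold to prevent premature gelling. The ROCK inhibitor stays because newly dissociated cells survive poorly without it. This early overlay lets amnion-like cells induce germ cell fate nearby, so no BMP4 is added.
4. At 24 hours, apply fresh overlay without Y-27632, as the cells have now recovered. Renew it daily, always with Geltrex, to maintain the matrix.
5. Give one chamber 500 nM LDN193189 for the first two days as a negative control. Keep BMP, WNT and TGF-β/NODAL inhibitors out of the others, because they suppress specification.
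6. Fix spare slides to catch failures early. Look for ISL1 at 24 hours and SOX17-positive, ISL1-negative cells near 36 hours.
7. On day 3, co-stain TFAP2C, SOX17 and NANOG, because SOX17 alone could indicate endoderm. Divide positive cells by all cells. Expect a few percent, with about a fifth positive for both TFAP2C and SOX17 by day 8.

If most cysts look uniform, review overlay time and concentration first. Two hours is not a proven optimum, so try 2, 12 and 24 hours for each new donor or matrix lot, and select by day 3 counts.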